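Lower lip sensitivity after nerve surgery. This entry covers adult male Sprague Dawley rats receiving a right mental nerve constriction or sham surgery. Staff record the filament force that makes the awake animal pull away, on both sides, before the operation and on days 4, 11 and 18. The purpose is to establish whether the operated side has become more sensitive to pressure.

1. Teach rats beforehand to rear and nibble hand-held biscuit without stopping. This uncovers the chin and distracts them from the filament.
2. Lay out filaments from 1.6 to 40 g. Feeding thresholds run about 16–32 g, so a 15 g maximum truncates readings.
3. Obtain three baselines per side, keeping food conditions fixed thereafter, since appetite may affect responses.
4. Judge each side against its baseline and shams before reporting asymmetry. A rising left threshold can masquerade as right-sided hypersensitivity. Evidence for this drift is limited, so graph both sides for every cohort.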